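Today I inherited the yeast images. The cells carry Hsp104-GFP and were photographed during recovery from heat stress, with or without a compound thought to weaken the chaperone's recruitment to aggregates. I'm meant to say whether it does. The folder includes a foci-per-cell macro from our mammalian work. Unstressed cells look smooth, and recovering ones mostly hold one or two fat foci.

A focus with half as much Hsp104 still counts as one, so the macro could pass its controls and miss partial inhibition. I'll make my main readouts total focus area per cell and mean focus intensity divided by that cell's remaining cytoplasmic mean, after checking that the masks keep large foci. Cells without foci get zero area and no ratio, and I'll report their frequency. I'm borrowing this reasoning from limited parkin evidence, so I should check that milder heat gives intermediate values and that the aggregates themselves haven't changed.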